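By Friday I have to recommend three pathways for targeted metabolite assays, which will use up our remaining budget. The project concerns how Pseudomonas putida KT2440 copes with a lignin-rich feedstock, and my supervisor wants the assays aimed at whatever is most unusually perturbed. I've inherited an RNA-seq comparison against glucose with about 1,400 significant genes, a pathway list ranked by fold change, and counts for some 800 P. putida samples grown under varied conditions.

My recommendation is only as good as that list. Fold changes partly reflect how freely genes vary in general, so I could spend everything on habitual responders and overlook constrained metabolism. I should remove this transcriptional plasticity (TP) before choosing.

The 800 samples, once cleaned and normalized, supply each gene's mean and standard deviation of log2(RPKM + 1). I'll run a degree-1 LOESS of deviation on mean with span 0.7 and define TP as residual plus average fit.

Next I'll take genes at adjusted P < 0.05 and verify that TP correlates positively with the size of their log2 fold changes (LFC). For each direction, a degree-1 LOESS of log10|LFC| on log10(TP), span 0.5, gives residuals e and mean fit m. I'll sort by sign(LFC) × (10^e + 10^m), check that the correlation has vanished, and rerun enrichment.

Pathways that persist or emerge at adjusted P < 0.1 form my shortlist, presented beside the original and Wald rankings. Evidence for newly surfaced pathways is thin, so I'll describe those assays as tests of a hypothesis.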